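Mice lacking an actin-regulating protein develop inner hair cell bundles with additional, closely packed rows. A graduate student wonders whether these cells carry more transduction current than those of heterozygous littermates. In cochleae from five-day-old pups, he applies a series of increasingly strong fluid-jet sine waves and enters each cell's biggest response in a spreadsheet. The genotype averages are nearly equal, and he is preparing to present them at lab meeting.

**1. What would be wrong with announcing that the maxima are equal?**

He would be treating a possible underestimate as a true maximum. Ordinary bundles can saturate safely, whereas packed ones may deflect so poorly that some rows contribute little. At the strong end of his series, those rows can separate and stop transducing. The biggest response may simply be the last one before damage, and that shortfall could erase a real mutant advantage.

**2. How can he reach the remaining current?**

He should bias the bundle in the excitatory direction while keeping the oscillation modest. First, he programs two identical bursts separated by a sustained step toward the tallest row. Reasonable initial choices are five cycles at 50 Hz, a 100 ms step and several seconds between sweeps. Next, he uses pilot cells to identify damaging drives and to choose between starting the second burst after the step or while it is held. That choice applies to both genotypes.

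In each experimental cell, he watches the bundle and raises the sine until the response levels off, never forcing saturation. He freezes that amplitude, adds a step of roughly one quarter of its peak drive, and increases the step carefully until the second response stops climbing. Finally, he measures the mean peak-to-peak currents I1 and I2 and reports them with R = I2/I1. The largest reproducible current goes into his spreadsheet.

**3. What would make the result convincing?**

Mutant ratios above one, alongside control ratios near one with flattened peaks, would suggest that the sine alone shortchanged the mutants. Ratios under one point to adaptation, rundown or damage. Since support for the method is still slim, he should verify that paired bursts without a step show no gain, and that any held offset still permits channel closure. He should retest a small stimulus and remove sweeps following row separation or lasting loss. Unsaturated values are lower bounds, and even a clear increase neither places channels in the added rows nor proves that all were opened.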